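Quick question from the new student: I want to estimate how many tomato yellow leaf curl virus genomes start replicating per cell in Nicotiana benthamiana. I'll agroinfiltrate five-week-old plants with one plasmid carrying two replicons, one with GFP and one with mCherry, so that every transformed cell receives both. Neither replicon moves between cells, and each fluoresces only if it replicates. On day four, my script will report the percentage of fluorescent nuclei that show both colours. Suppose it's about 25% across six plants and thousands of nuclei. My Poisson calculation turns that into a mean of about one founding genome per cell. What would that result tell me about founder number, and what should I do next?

The script records how often two colours coincide among fluorescent nuclei, and I want the number of genomes that began replicating. If founders are Poisson distributed and equally likely to be either colour, a mean of one gives each colour a 39% chance of appearing. About 15% of cells show both and 63% show something, so the ratio is close to 25%. The arithmetic holds, although that mean includes dark cells, and fluorescent cells would average about 1.6.

Unequal delivery is largely dealt with by the shared plasmid. Movement and expression without replication are excluded by the design, and thousands of nuclei across six plants make counting noise a minor concern. But receiving both replicons doesn't mean starting both equally often. Position in the construct could affect release, and the inserts could affect replication or detection.

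Would I notice such an imbalance? The remaining 75% lumps green-only and red-only nuclei together. My calculation assumes about 37.5% of each. Suppose instead that green averages five founders and red averages 0.3. Nearly every cell is green, about a quarter are also red, and the script returns almost the same percentage with five times as many founders. That ambiguity matters, and more nuclei won't remove it.

The existing images can separate these cases. The fraction of red nuclei that are also green estimates the chance of green establishing, and the reverse gives red. Taking the negative natural logarithm of one minus each fraction gives each mean, assuming independent establishment. If red-only nuclei are nearly absent, I can only put a lower bound on the total.

The 25% alone doesn't establish one founder per cell, because unequal replicon success could hide several. I'm sure of that ambiguity, but don't know whether the imbalance exists. Next, have the script report green-only, red-only and double nuclei for each plant, and fit the two means separately. Similar single-colour counts would support roughly one detectable founder per cell in this assay.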